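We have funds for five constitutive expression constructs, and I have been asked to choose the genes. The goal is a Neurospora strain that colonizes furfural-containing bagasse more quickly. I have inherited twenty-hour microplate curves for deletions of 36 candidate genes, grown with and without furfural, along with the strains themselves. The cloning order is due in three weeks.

My five choices depend on which deletions I call sensitive, and these curves could conceal a useful gene whose loss shows only on agar. Before ordering, I will run all 36 on agar and in wells, in triplicate, with no furfural, a moderate dose and about 60 mM. Germination, lag and extension after recovery each get a column. For extension, I will compare treated/untreated rates against wild type's. Any consistent weakness keeps a gene eligible. Evidence that such hits improve tolerance when constitutively expressed is slim, so I will test the finished strains on bagasse.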